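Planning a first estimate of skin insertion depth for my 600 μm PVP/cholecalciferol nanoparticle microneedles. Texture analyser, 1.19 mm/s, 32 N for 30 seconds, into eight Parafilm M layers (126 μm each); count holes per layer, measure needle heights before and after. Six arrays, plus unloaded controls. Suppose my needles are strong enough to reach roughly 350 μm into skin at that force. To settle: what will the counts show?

The counts should show the first two layers punctured by nearly all needles, the third by only some, and the fourth by few or none. Layers five to eight should have no holes. That puts insertion at roughly 250–380 μm, or about half the needle length, consistent with 350 μm in skin.

The lower faces of the first four layers lie at 126, 252, 378 and 504 μm. A tip reaching about 350 μm clears two layers and travels most of the way through the third. Depth varies across an array, so some tips will break through that layer while others only dent it. Its count will probably vary most among the six arrays.

Could the film resist puncture differently enough from skin to mislead me? Parafilm lacks skin's hydration and tissue structure, but both materials indent before puncturing and leave part of the shaft outside. Eight layers pressed at 32 N for 30 seconds is a standard stand-in for thumb application of polymer microneedles to skin. I would expect a mismatch of roughly tens of micrometres, whereas the method reads depth in 126 μm steps. That could shift the third-layer percentage, but it would take an error of about a whole layer to change my conclusion. The film is adequate for a first estimate.

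Needles strong enough to insert this far should lose little height, roughly 10% or less. The unloaded controls should give a similar profile unless the nanoparticles appreciably change the strength of the PVP.

I will run the test as planned, plot the mean percentage of holes per layer with its standard deviation, and report the depth bracket alongside percentage height reduction for both formulations.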